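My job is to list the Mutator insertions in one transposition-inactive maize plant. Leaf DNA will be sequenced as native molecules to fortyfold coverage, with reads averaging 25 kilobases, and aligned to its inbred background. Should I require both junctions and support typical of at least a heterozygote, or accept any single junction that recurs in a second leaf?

I would be filtering on completeness and abundance, which is risky whenever a copying step favours some sequences. Cloning a balanced DNA pool can leave designs missing, for reasons still unresolved. Likewise, PCR anchored in a transposon recovers junctions so unevenly that these filters reject real insertions, and one must rely on either end recurring in independent tissues.

That distortion needs junctions to be amplified or captured separately. Mine will be read directly, on molecules long enough to carry an element with both flanks. The two ends therefore arrive together, and read support approximates allele dosage.

I'll use the conventional filter on the one leaf. I will require both junctions with their nine-base duplication, and expect the insertion in about half the spanning reads for a heterozygote and nearly all for a homozygote, allowing for sampling scatter.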